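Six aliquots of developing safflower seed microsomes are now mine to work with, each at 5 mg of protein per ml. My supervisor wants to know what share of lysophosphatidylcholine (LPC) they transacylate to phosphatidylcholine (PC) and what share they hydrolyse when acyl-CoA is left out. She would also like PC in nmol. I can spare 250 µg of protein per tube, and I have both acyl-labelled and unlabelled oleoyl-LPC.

Most people would start by topping up the tracer with plenty of unlabelled LPC so that substrate never runs short. That could make free fatty acid the main product even in membranes that mostly transacylate at their native LPC level.

I will let the membranes set the dose. One aliquot goes for TLC, followed by gas chromatography of methyl esters from the LPC band with an internal standard. At about 14 nmol/mg, I would expect an endogenous amount, E, near 3.5 nmol per tube. If so, my addition, A, will be 3 nmol. Weak counts will call for higher specific activity. The high-dose shift is sparsely documented, so I will include 0.5, 1, 2 and 5 times E alongside my 15-minute time course at 30 °C.

I must scrape diacylglycerol too, as it probably forms from new PC. Calling their combined counts T and fatty acid counts H, the transacylated share is T/(T + H). Assuming the pools mix, effective specific activity is S = stock × A/(A + E), and PC formed is roughly T/(2S). Skipping that correction would leave me about twofold low.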